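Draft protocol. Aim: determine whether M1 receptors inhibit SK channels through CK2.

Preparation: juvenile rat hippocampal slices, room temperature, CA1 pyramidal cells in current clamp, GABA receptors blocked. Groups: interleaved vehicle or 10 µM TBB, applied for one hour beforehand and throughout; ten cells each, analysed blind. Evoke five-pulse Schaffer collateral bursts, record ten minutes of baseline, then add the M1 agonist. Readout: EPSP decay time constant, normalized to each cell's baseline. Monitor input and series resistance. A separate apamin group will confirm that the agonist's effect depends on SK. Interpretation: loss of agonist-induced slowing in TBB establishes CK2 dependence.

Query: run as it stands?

The inference requires TBB to remove the link between M1 and SK while leaving an SK contribution that the recording can still detect. Interleaving and blinding deal with slice variation and analysis bias, and resistance monitoring helps identify recording drift or passive changes in decay. The apamin group addresses whether the agonist acts through SK, but only in slices without TBB.

CK2 phosphorylates calmodulin bound to SK and lowers the channel's calcium sensitivity. Inhibiting it should therefore preserve or strengthen SK activity, leaving room for slowing. However, CK2 has many other substrates, including NMDA receptors, and TBB is not perfectly selective. The burst readout depends on NMDA receptors both to supply calcium to SK and to sustain the depolarization once SK is inhibited. An hour in TBB could plausibly weaken that loop, or prolong the EPSP before the agonist arrives.

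Either change could abolish the agonist's effect even if M1 normally acts through another route, such as protein kinase C. The design would conceal this, since TBB acts before recording begins and normalization sets every baseline to one. Stable input resistance would not exclude a change confined to synapses. Whether TBB actually does this here is uncertain, but the possibility bears directly on the proposed conclusion.

The protocol should therefore be run with two additions. Compare raw baseline decay constants between groups, and test apamin alone in TBB-treated slices against its effect in vehicle. If baselines are not already prolonged and apamin still slows the EPSP while the agonist fails, the result supports CK2 dependence, within the limits of a single inhibitor. If apamin also fails, the readout has lost its sensitivity to SK, and the missing agonist response cannot identify the pathway.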